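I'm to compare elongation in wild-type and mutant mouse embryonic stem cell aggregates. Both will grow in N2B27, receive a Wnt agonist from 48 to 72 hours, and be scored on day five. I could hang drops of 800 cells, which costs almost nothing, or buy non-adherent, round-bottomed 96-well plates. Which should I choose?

I'm treating two vessels as interchangeable because each is known for making single aggregates. But they earned those reputations in different media, and how cells gather can depend on medium and container together.

Drops earned theirs in serum with LIF. In N2B27, at this cell number, they typically give several aggregates of unequal size, for reasons unknown. I'd lose control of starting size, which itself affects elongation, and might blame the mutation for the poor growth of undersized aggregates. The wells do give one aggregate in my medium.

So I'll buy the plates. I'll seed counted cells at about 300 per well and test 200–800 for both lines, watching for disorganisation or multiple outgrowths at the top of that range. Before adding the agonist at 48 hours, I'll verify one aggregate per well, and I'll keep them apart until scoring.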